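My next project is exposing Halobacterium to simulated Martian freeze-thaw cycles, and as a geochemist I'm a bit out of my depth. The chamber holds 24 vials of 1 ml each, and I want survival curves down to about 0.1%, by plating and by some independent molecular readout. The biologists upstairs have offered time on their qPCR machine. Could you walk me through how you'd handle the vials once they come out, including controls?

I would split each vial between plating and PMA-qPCR, in which a dye blocks amplification from membrane-damaged cells. Brine weakens the dye and Halobacterium's protein coat seems to hinder it, so you need lower salt with sucrose for support, EDTA to loosen the coat, and a long PCR target. First test live cells mixed into heat-killed ones (70°C, ten minutes) at 100, 10, 1, 0.1 and 0%. Dye should barely shift live cells and delay killed ones by at least ten cycles. Even then, it may not resolve 0.1%.

Use six time points in triplicate, including zero, at about 10^8 cells per ml, plus three killed vials and three brine blanks. Keep matching unfrozen controls outside. Thaw everything identically, mix gently and redissolve any salt.

For plating, dilute 100 µl in tenfold steps to 10^-6 in the medium's basal salts (about 4.3 M NaCl), because water or PBS bursts the cells. Spread 100 µl portions, incubate bagged at 37 to 42°C, and count weekly for three weeks.

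For qPCR, pellet 500 µl and gently resuspend in 500 µl of 2 M NaCl, 25 mM KCl and 15% sucrose. Add EDTA to 5 mM, wait ten minutes and check microscopically that live rods have rounded. Take two 250 µl portions. Give one 50 µM PMA, ten minutes in darkness and 40 minutes under blue LEDs on ice, leaving the other undyed. Lyse 5 µl of each in 45 µl water, use 1 µl per 10 µl reaction, and amplify about 580 bp against a standard curve. Express both readouts relative to time zero. This preparation could damage freeze-thaw survivors, so compare live/dead staining before and after it.

If the pilot disappoints, try pelleting and washing in brine without dye, which removes DNA from lysed cells but still counts intact dead ones. Let plating carry the low end, backed by most probable number cultures.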